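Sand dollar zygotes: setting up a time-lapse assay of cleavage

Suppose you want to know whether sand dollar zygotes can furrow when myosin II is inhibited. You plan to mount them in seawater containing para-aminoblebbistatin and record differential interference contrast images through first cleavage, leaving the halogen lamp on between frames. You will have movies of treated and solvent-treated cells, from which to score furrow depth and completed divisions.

A furrow in these movies would be ambiguous, because observation itself might lift the inhibition. In the urchin Strongylocentrotus purpuratus, embryos arrested with this drug promptly constrict under 5–7 minutes of intense white fiber-optic light and can divide without washout. Drug inactivation and lamp heat are both possible explanations, and neither is established. It is also unknown whether sand dollars, or embryos under ordinary transmitted light, respond this way. Solvent controls cannot tell you, since they divide anyway.

Check your setup as follows.

1. Prepare a treated culture protected from light, along with solvent-treated siblings to show when cleavage is due.
2. Split the arrested cells between two matching mounts.
3. Run the actual recording on one, including the time the lamp stays on between frames. Keep the other dark.
4. Hold both at the same temperature, and watch for warming on the stage.
5. Confirm that the siblings have divided, then score both mounts at the same time.
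6. Record pronounced furrowing or completed division as escape. Do not count a shallow waist. Blocked urchin embryos can lengthen, flatten at the equator and constrict slightly, and they become binucleate.

If both mounts escape, look at the dose, whether the drug dissolved, and when it was added. The 100 µM that prevents division in S. purpuratus needs confirming in your species.

If only the recorded mount escapes, stop using that exposure on cells that must remain arrested. Reducing light and heat is the first thing to try, but a shorter or dimmer exposure is not automatically safe. Repeat the comparison, and take your division counts from unexposed aliquots.

If neither escapes, the exposure is suitable for viewing. Collect your movies with those settings.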